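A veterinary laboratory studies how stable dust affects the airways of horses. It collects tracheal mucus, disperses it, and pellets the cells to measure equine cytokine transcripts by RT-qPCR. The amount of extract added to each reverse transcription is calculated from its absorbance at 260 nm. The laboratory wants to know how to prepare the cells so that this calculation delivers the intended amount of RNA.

Airway mucus contains host cells and bacteria, so the measured mass is approximately M = R + D, where R is RNA from both and D is residual DNA. A reaction therefore receives only R/(R + D) of its intended RNA.

A DNA removal column captures only released DNA. Bacteria that survive lysis probably shield theirs, keeping D large. Repeated DNase digestion lowers D but also damages R. It follows that bacteria should be broken before the column.

Accordingly, place about one million cells in 350–600 µL of Buffer RLT Plus, allowing for retained liquid, and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Centrifuge at 12,000 × g for 1 minute. Apply the supernatant to an RNeasy Plus Mini gDNA eliminator, and purify the flow-through without DNase. R still includes bacterial RNA, so reference genes remain necessary.

The modest evidence concerns human sputum, and equine material needs its own validation. Divide samples, omit beads from half, and run universal bacterial PCR without reverse transcription, after checking the polymerase without template. Bead treatment should abolish the band.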